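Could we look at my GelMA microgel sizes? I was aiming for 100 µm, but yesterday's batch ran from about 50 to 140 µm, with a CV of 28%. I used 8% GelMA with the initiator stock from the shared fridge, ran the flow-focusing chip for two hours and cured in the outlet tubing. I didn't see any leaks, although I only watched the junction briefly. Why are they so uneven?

My best bet is that the GelMA cooled and began to gel during the run. At 8% it thickens readily at room temperature, making the flow surge and stall. Dissolve it fully at 37 to 40 °C and keep the syringe, tubing and chip near 37 °C, especially the thin inlet line, which cools fastest.

If everything was already warm, drops may have merged before curing. Your largest beads are about the volume of three target drops. More surfactant and a higher oil-to-aqueous ratio should help. Stray light can also build up gel at the junction, so cover everything upstream of the curing zone with foil.

Check what the shared stock is, too. LAP or Irgacure 2959 in buffer should barely affect breakup, but water-dispersible TPO carries surfactant that can cause jetting. If in doubt, make fresh 0.25% LAP.

Next time, discard the first ten minutes, then collect in separate 15 minute fractions and film the junction during each. Worsening sizes that recover on warming point to cooling, while a deposit that won't melt points to light. Even drops that emerge uneven are merging downstream, and a long thread from the start calls for lower flows or fresh initiator. Keeping the fractions separate also stops one bad spell from spoiling the batch.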